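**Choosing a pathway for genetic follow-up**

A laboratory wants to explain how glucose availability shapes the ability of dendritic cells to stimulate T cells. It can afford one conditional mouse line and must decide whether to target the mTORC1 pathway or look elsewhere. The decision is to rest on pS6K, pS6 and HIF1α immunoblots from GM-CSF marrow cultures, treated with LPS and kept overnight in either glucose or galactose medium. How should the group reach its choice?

Before choosing a mouse line, repeat the blots with glucose reduced and no other sugar supplied. The existing comparison cannot rule mTORC1 out.

The reason is respiratory compensation. Activated dendritic cells normally suppress their own respiration with nitric oxide. On galactose, that production stops and ATP-linked respiration rises, leaving the energy sensor AMPK inactive and mTORC1 running. A real sugar shortage activates AMPK and inhibits mTORC1. Relying on galactose could thus send a year of breeding away from a pathway that does respond to glucose.

Activate fresh cultures in normal medium for 8 hours to cover their early need for glycolysis. Wash them and distribute them into media made with dialysed serum. Use a glucose series descending from 10 mM through 2 mM to zero. Add three reference conditions: 10 mM galactose alone, glucose plus galactose, and glucose with 20 nM rapamycin. Harvest after about 20 hours, confirm viability, and probe pACC together with the original three targets.

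Base the decision on the glucose series. If pACC rises while pS6K and pS6 approach the rapamycin level in living cells, mTORC1 remains a candidate, even when galactose leaves those bands unchanged. Its role in T cell stimulation is then a question for the follow-up.

Next, validate the galactose condition. Basal acidification minus acidification after 2-deoxyglucose should fall, showing restricted glycolysis. Basal oxygen consumption minus consumption after oligomycin should rise, showing compensation. The mixed-sugar culture should match glucose alone, excluding a direct effect of galactose.

Expect HIF1α to disappear under both treatments. It requires mTORC1 but also has a separate, unexplained need for glucose, so its absence cannot select the pathway. Confirm its activity through Phd3 mRNA, as Hif1a transcripts do not reflect protein abundance.

The evidence for this pattern is qualitative and comes from one culture system roughly a day after activation. Recheck pACC if the follow-up involves earlier times or hypoxia, where compensation cannot be assumed.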